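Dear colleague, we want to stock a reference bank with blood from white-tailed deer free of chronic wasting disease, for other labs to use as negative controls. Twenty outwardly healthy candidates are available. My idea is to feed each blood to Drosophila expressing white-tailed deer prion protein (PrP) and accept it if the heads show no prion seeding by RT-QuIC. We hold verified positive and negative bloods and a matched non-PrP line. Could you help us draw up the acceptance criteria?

Change the entry test first, because carriers would pass it. These flies stay RT-QuIC negative after eating infected deer blood, although they lose climbing ability and die sooner. You could end up distributing infected blood as a negative standard.

Feed each candidate's blood to larvae of both lines, with buffer and your verified bloods, keeping anticoagulant, fraction and storage alike. Over the following weeks, run timed tap-down tests on three groups of 15 age-matched, mated females. Calculate (N + top − bottom)/(2N), using the total and the counts in fixed top and bottom zones. Track survival as well.

Exclude any donor whose blood speeds decline in PrP flies alone, relative to verified negative blood. A negative head result never reinstates it. Have its lymphoid tissue examined by immunohistochemistry, because the fly test's error rates still need defining.

No effect means only "not detected", as early infection weakens the response. Bank those bloods provisionally, and release them as standards only with independent support from herd history and donor tissue testing.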